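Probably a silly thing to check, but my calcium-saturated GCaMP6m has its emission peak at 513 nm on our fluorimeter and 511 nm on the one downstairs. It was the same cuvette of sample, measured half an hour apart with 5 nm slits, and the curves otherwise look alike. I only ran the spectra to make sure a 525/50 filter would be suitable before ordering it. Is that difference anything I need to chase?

No, there's nothing to chase. A 2 nm difference between fluorimeters is ordinary, especially with 5 nm slits and a broad peak, because wavelength calibration and detector correction vary between instruments. Both readings are right where GCaMP6m should be.

A 525/50 passes roughly 500 to 550 nm, which captures the peak and most of the emission either way. As long as it suits your dichroic and blocks your excitation light, as it should in a standard GFP setup, go ahead and order it.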